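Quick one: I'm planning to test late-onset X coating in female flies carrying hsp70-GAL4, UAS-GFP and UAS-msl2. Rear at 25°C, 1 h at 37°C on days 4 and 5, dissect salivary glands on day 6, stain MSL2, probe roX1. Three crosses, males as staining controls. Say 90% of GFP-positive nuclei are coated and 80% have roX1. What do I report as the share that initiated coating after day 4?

The trouble is that hsp70-GAL4 is commonly active in larval salivary glands at 25°C without any heat shock. GAL4 amplifies that basal activity, so your females could be making MSL2 for days before the first pulse. A nucleus coated on day 2 would look just like one coated on day 5. GFP can't separate them because it responds to the same driver, and the males only show that the staining works.

That means you can't report a share that initiated after day 4 from this design. You could say that 90% of GFP-positive nuclei were coated and 80% had roX1 on day 6, but the late-initiating share could be anywhere from zero to 90%.

Dissect females of the same genotype on day 4, just before the first shock, and keep unshocked siblings to dissect alongside the treated group. Score MSL2 and roX1 in all nuclei, regardless of GFP. If both controls are essentially uncoated, the coating after heat shock can be called late-onset. If they are already largely coated, as I suspect they will be, subtraction won't rescue the estimate.

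In that case, add tub-GAL80ts, rear at 18°C and shift to 29–30°C for induction, confirming that glands are uncoated before the shift. Time this by larval stage, since development takes roughly twice as long at 18°C, and even at 25°C many animals will have pupariated by day 6.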